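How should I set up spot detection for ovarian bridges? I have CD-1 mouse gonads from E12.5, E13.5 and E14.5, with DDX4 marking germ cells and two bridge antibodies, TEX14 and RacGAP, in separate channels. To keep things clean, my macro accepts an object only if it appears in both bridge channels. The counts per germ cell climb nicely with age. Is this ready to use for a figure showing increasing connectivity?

Bridges acquire TEX14 gradually, so expect it on only about half at E12.5 and about nine in ten at E14.5. Your double-positive rule therefore drops many early bridges and can create that climb by itself. Detect with RacGAP alone, confirming in three dimensions that each ring or bar joins two germ cells, and plot those bridges per germ cell. Afterward, report the fraction carrying any TEX14, patches included, as maturity. The expected proportions rest on limited evidence, so measure that fraction at each of your ages.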